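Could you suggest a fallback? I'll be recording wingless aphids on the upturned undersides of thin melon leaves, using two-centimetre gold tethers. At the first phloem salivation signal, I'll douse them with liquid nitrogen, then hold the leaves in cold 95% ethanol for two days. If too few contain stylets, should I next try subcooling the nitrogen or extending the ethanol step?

Before either, consider that you are flooding something with a weak foothold. What stays attached during setup can come away when liquid arrives. Fresh coatings on filtration membranes, for instance, can float off in water, probably because they haven't made close contact with their support.

In your case the stream tends to carry off the aphid, drawing its stylets out. You might blame slow freezing, but colder nitrogen would hit just as hard.

Change the orientation first. Anchor leaf and tether to the same holder and gently invert it, leaving the aphid suspended beneath. With the waveform still running, pour on the top face, then add powdered dry ice immediately. Keep leaves without bodies, since stylets can stay behind, and regard one retention in two or three freezes as normal.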